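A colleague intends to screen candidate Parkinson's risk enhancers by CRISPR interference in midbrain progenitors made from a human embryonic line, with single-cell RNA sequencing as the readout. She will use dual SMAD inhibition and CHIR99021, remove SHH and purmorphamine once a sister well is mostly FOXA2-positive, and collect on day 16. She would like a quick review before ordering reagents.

The stopping rule needs changing, because it could leave her screening mostly EN1-negative cells. In one human line, and perhaps others, continuing purmorphamine substantially enlarges the day 13 EN1-positive population while the high FOXA2, LMX1A and OTX2 percentages stay put. She should stain a pilot for all four. If only EN1 lags, she should compare her withdrawal with 2 µM purmorphamine throughout patterning, counting EN1/LMX1A double-positive cells among all nuclei on day 16. If extension wins in that run and two repeats, preserving FOXA2 and OTX2, she should use it for the screen.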